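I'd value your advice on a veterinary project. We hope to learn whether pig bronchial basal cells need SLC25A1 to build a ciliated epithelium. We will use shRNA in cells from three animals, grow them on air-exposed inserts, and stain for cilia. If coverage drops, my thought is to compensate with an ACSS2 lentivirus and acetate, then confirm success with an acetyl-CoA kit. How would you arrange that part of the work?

I would lead with citrate and let the epithelium tell you whether it worked. In primary human airway basal cells, your proposed treatment makes SLC25A1 knockdown cultures even less ciliated. ACSS2 nevertheless elevates total acetyl-CoA in basal cells, so a good kit reading can accompany a worse outcome. What helps those cells, though only partway, is citrate admitted through SLC13A5. Pig cells may differ, but that is the best first choice.

1. Introduce SLC13A5 into knockdown cells from each animal, keeping scramble and knockdown controls with empty vector.
2. Give citrate to half of the SLC13A5 inserts.
3. Measure intracellular citrate to establish that uptake works in your cells.
4. After about three weeks, compare ciliated area and FOXJ1 mRNA within each animal.

If you also want to explore acetate, put ACSS2 or empty vector into both scramble and knockdown cells, holding viral load and acetate equal. Harm to the scramble cells means that you should lower the ACSS2 dose before interpreting anything.

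Buy the SLC13A5 vector first, and count a reproducible partial return of cilia as success.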